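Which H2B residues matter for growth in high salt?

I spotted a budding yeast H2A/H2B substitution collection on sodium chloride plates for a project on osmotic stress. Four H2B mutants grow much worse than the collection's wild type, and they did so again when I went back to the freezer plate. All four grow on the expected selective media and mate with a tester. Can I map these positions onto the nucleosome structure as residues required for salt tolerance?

So far you can say that four stocks are salt sensitive. Returning to the freezer resamples whatever else those stocks carry, including secondary mutations or a doubled genome. A diploidized strain retains its markers and can pass your mating test.

Run each stock through a flow cytometer for DNA content, with haploid and diploid standards, before crossing it. An unnoticed diploid mated to a haploid yields a triploid and many dead spores.

Most importantly, remake each substitution by integration in a fresh haploid, matching the collection's arrangement of histone genes. Verify it by flanking PCR and sequencing, and put unmutated H2B through the same construction. Confirm ploidy, freeze several independent isolates right away, and spot them with and without salt. The plain plate matters because a remade mutant may be sickly everywhere. Map a residue when its sensitivity returns and follows the allele through a cross.

This caution comes from limited experience with H3/H4 mutants, so it predicts no failure rate for your collection. All four may hold up, and rebuilding will tell you.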